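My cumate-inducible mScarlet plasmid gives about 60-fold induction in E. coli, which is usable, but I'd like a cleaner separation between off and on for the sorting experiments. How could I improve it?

I'd start by lowering the off signal, usually by supplying more CymR. First, run uninduced, induced and empty-vector cells on the cytometer, because the histograms tell you which fix you need.

1. If uninduced cells sit above the control, the promoter is leaking. Check the cymR sequence, and if it's the evolved Marionette version (S110G and A171V), restore Ser110 and Ala171, since those substitutions can weaken the off state. Otherwise, give cymR a stronger constitutive promoter or ribosome binding site. If leak persists, add a second operator and an upstream terminator, or move to a p15A or pSC101 backbone.
2. If uninduced cells match the control, background is limiting you. Use 561 nm excitation with a filter near 610/20, and strengthen the mScarlet ribosome binding site.
3. If induced cells are broad or dim, test 25 to 200 µM cumate for four to six hours, maintaining selection. Allow another hour or two in aerated PBS for maturation, or switch to the faster mScarlet-I3.

Start from a fresh colony and sort exponential cultures, since mScarlet accumulated overnight takes several generations to dilute. Keep the event rate low and gate tightly on scatter to limit doublets. If the populations barely overlap, 60-fold is already enough, so leave a gap between gates and reanalyze a sorted sample for purity.

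If tuning falls short, try the Marionette P_CymRC promoter and codon-optimized cymR with both wild-type residues restored. This combination is tight on pBBR1 plasmids but may differ at other copy numbers, so compare it with your current construct.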